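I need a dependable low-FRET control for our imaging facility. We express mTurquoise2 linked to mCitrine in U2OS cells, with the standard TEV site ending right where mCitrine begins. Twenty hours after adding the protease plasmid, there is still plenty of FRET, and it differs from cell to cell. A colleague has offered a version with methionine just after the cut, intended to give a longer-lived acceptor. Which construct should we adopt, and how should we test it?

I would build a third construct, keeping the glycine after the cut and following it with a charged stretch of about ten residues that includes a FLAG tag. Your remaining FRET most likely comes from intact reporter. The mCitrine barrel probably hinders the protease so much that twenty hours is insufficient. Methionine works in a test tube, but at such a slow site it can remove nearly all the response you have. The spacer can bring cutting close to completion and also spare the freed acceptor.

1. Measure each cell's FRET efficiency, corrected for bleed-through and direct acceptor excitation.
2. Divide by the same construct's efficiency without protease to estimate the uncut fraction.
3. Run a protease dilution series and compare constructs at a shared dose below saturation.
4. Check the calibrated donor-to-acceptor ratio. If it climbs, test for acceptor degradation with a proteasome inhibitor.

Adopt the construct if modest protease leaves almost no FRET, uniformly across cells, with a donor-to-acceptor ratio near one. Experience with this fix is narrow, so let your U2OS measurements decide.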